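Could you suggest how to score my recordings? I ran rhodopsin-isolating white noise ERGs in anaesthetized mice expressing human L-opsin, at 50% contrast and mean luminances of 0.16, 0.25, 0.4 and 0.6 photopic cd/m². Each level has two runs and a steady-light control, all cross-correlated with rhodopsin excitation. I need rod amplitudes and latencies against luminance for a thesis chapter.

Ordinary trough-then-peak scoring suits these data. It becomes misleading at about 2.5 to 10 cd/m², where the rhodopsin response in these mice can look like an upside-down cone response and must be reported apart. Your brightest setting is 0.6 cd/m², well within the range that gives the normal rod shape. Laboratories disagree about the reversal, so glance at the polarity as you place your cursors.

Use the mean of the first 6 ms as baseline. Locate the N1 trough around 32 ms, the P1 peak around 60 ms and the late N2 trough between 105 and 140 ms. Measure both troughs from baseline and P1 from N1, and count all latencies from zero lag. Confirm that each component exceeds the steady-light noise, and correlate the two runs point by point to assess repeatability.

Then plot all four levels on the same amplitude and latency curves. Expect N2 to shrink roughly fourfold across your series, which is normal and is no reason to drop a level.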